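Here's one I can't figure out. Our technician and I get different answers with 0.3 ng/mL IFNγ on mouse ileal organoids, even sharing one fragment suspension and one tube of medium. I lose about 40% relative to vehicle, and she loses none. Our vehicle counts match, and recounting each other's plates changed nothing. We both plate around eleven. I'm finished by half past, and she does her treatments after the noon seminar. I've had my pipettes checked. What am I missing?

Probably recovery time. Your fragments meet IFNγ within 30 minutes of plating, while hers get roughly two hours. Freshly broken fragments are injured tissue, and even your low dose can stop some establishing, whereas after about 90 minutes they generally tolerate it. Vehicle counts match because the loss needs both injury and cytokine. Exactly when that sensitivity fades is uncertain, and dilute IFNγ could also lose activity while the tube waits for her, so check both.

1. From one suspension, both treat at 30 minutes, 2 hours and 24 hours, using freshly diluted IFNγ, matched vehicles and equal exposure lengths.

2. At 2 hours, also test medium prepared at eleven.

If loss follows early treatment in both your hands, fix a cytokine-free recovery of at least 90 minutes in the protocol. If only the older medium fails, dilute just before use from stock containing 0.1% BSA, in low-binding tubes. If loss still follows the person, watch each other dose. For routine growth assays, overnight recovery is easiest to reproduce. Dose immediately only if acute injury is your subject.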